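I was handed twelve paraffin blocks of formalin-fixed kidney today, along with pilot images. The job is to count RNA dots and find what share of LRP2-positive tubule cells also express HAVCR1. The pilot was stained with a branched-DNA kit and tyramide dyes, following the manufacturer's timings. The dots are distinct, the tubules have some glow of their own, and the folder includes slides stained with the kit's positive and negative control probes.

My default is to follow the supplied recipe and count dots, which can overcall positives if the amplifier makes dots of its own. That is a concern with overnight HCR in paraffin sections, where hairpins at 60 nM can give nonspecific signal, probably by sticking or polymerizing untriggered. There I would try 6 nM for the same duration and check the reported benefit against no-probe slides.

These kidneys, however, were stained by branched DNA. The amplifier is built through successive hybridizations with washes between them, so there is no pool of hairpins to dilute. Cutting the kit's reagents tenfold would just risk losing real signal.

I will therefore stain the remaining blocks as the manufacturer directs. The positive control will tell me whether the RNA survived, and the negative control will show the background count. After excluding autofluorescent objects, I will count dots in expanded nuclear outlines, check the cutoffs by eye, and divide the number of double-positive cells by all LRP2-positive cells for each block.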